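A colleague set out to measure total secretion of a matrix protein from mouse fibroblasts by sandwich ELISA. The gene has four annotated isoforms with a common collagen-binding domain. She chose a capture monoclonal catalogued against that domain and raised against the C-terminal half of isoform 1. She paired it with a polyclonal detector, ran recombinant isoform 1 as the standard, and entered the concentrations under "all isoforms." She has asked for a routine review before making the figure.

The heading "all isoforms" is not yet supported. The C-terminal half of isoform 1 includes whatever follows the common domain, so the capture antibody could bind an alternatively spliced tail. Any isoform lacking its site would wash away while the standard curve still looked excellent.

The most useful correction is to obtain the exact immunogen boundaries and compare that whole stretch with each translated isoform. She should collapse entries that differ only in untranslated regions, then split the immunogen wherever the set of isoforms sharing it changes. Tails need checking residue by residue, since two can begin alike and diverge later.

A protein carrying every segment should be captured. One carrying only some needs testing. She should express those individually with tags, verify their presence in medium by anti-tag blot, and run them in the ELISA beside isoform 1 and empty-vector medium.

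A segment found in all captured forms and no missed forms is the probable binding site, although folding or modification could also explain a miss. The figure should name the isoforms actually measured.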